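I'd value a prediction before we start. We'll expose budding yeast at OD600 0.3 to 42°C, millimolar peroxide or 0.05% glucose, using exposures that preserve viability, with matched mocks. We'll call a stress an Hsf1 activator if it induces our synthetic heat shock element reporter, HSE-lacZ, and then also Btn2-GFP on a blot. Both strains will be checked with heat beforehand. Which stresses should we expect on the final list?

Cell death could flatten your signals, but your exposures preserve viability. What shapes the list is passing candidates through two sieves in series. Only their overlap survives, and if different stimuli steer a regulator toward different genes, that overlap may be little more than the stimulus used to choose them.

You may therefore list heat alone, and wrongly decide that Hsf1 ignores the others. Starvation can barely move HSE-lacZ while inducing tagged Btn2 and Hsp26, so it would drop out first. Peroxide can do the opposite, and would drop out second. This probably reflects pathways with different promoter preferences, but not every lab sees it, so test my prediction.

Add Hsp26-GFP, and run all three reporters against every stress over a range of doses and times. Include 3 mM peroxide for 30 minutes and several hours of low glucose. List any reproducible induction as a candidate, and replace your confirmation rule with mutation of the responding promoter's heat shock elements.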